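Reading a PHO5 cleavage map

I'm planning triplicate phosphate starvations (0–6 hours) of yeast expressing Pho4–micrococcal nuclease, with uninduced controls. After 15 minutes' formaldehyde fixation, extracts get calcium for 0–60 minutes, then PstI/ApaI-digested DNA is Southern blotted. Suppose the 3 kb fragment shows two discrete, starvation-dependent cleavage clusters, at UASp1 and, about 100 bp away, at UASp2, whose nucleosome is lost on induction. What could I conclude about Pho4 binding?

Our blot reports where active nuclease meets accessible DNA, so let's imagine that Pho4 never binds UASp2. Starvation would still bring the fusion into the nucleus and remove that nucleosome. Could free or randomly cross-linked fusion then make our second cluster? It would favour nuclease-sensitive sequences across the opened promoter, giving a broader pattern. To fool us, that background would have to be both strong and focused on the two Pho4 sites. This is unlikely when a tethered enzyme has such a large local concentration advantage, especially at short calcium times.

Could Pho4 reach over from UASp1? We have 100 bp to span, roughly 34 nm of extended DNA, against a tether reaching a few nanometres. DNA that short is stiff, and although chromatin folding could allow occasional contact, we would expect mainly cuts fading away from UASp1, with little second peak.

We can reasonably conclude that starvation induces Pho4 binding at both UASp1 and UASp2, particularly if both clusters appear early in digestion. A UASp2 motif mutant would confirm it. We cannot read band strengths as absolute occupancy, show that both sites are filled on one molecule, or tell from this pattern alone whether UASp2 binding precedes nucleosome loss.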